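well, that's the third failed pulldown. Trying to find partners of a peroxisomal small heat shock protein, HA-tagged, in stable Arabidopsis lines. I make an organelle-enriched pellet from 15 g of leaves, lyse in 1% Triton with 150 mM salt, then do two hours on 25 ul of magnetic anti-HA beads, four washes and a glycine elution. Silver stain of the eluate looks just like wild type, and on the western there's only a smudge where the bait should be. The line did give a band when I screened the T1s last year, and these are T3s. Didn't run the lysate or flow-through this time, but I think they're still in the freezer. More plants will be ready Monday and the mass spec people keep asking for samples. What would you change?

I'd blot the frozen lysate and flow-through before doing another pulldown. My bet is that too little bait is going in, possibly because the T3s have silenced. Include fresh leaf extract, wild type, an HA-positive control and boiled beads if you kept them.

1. If leaves lack bait, screen other lines or go back to T2 seed. With a native promoter, try induction first, such as 37 °C for two hours.
2. If leaves have bait but the lysate doesn't, check the organelle supernatant and detergent pellet. Peroxisomes break easily, a C-terminal tag would block a PTS1, and small heat shock proteins can sediment with clients. Some HA fusions also stay scarce in peroxisomes despite being imported, so if catalase recovery is good, consider more tissue or a minimal tag. Whole-leaf lysate gets around organelle losses but may capture mostly bait from outside peroxisomes, while insoluble bait needs stronger detergent.
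3. If bait stays in the flow-through, the tag may be buried in the oligomer. Try 50 µl of beads overnight, then a longer linker.
4. If bait leaves the lysate but never elutes, use SDS sample buffer or on-bead digestion. Your smudge could be antibody light chain near 25 kDa, so use HRP-conjugated anti-HA.

On Monday, check expression and pilot with 2 g of leaves, keeping every fraction. Silver stains can look like wild type even when a pulldown works, so judge by the western. Tell the mass spec people to allow two or three weeks, then send three replicates plus wild-type controls.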